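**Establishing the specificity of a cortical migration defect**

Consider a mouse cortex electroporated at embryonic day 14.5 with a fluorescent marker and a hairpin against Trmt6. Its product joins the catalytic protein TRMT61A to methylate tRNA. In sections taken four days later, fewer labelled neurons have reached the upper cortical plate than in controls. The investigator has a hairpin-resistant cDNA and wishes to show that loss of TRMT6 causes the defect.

The rescue experiment should include TRMT6 and TRMT61A expressed together. A subunit of an obligate complex often needs its partner to remain soluble, and the endogenous supply may not accommodate protein made from a plasmid. Resistant TRMT6 alone can thus fail even though the hairpin leaves Trmt61a untouched. Such a failure does not establish an off-target effect.

Begin by expressing TRMT6 in cultured cells with and without TRMT61A, and compare soluble and total protein. Aggregation, or stabilization by the partner, suggests that one cDNA will not suffice. Next, electroporate five groups, equalizing total DNA with empty vector.

| Hairpin | Added construct |
|---|---|
| Non-targeting | Empty vector |
| Trmt6 | Empty vector |
| Trmt6 | Resistant TRMT6 |
| Trmt6 | TRMT61A |
| Trmt6 | Resistant TRMT6 and TRMT61A |

Drive both cDNAs from promoters active in the same cells at the same stage. To detect overexpression effects, also introduce the partner and the pair without knockdown. Titrate TRMT6 in the presence of TRMT61A and adopt the lowest fully effective dose. Space the doses closely, since a reduction of about a third can make a full rescue partial.

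Score positions about four days after surgery, because delayed neurons may catch up after birth. Compare every rescue group with both knockdown and control. Recovery with the pair, but with neither protein singly, supports a specific, partner-dependent effect. Confirm that Trmt61a knockdown causes a similar defect.

Once wild-type rescue works, substitute inactive TRMT61A to test the need for catalysis. Any TRMT6 variants should be tested with the partner at matched protein levels. Assay their solubility and activity separately, as co-expression can conceal poor stability.

This design rests on limited evidence from another tRNA-modifying complex. A protein that is stable alone, or has ample free partner, may need no help, so co-expression is a condition to test.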